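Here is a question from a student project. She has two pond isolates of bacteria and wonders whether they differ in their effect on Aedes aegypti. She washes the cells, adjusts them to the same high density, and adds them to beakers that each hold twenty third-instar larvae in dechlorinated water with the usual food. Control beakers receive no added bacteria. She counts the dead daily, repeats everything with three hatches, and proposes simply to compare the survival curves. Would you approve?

An insect physiologist would notice straight away that these are larvae, and that they spend the whole experiment submerged. Why does that matter? Think about adults in a cage, whose only drink is sugar thick with bacteria. Their deaths reflect the lack of clean water as well as infection, and the extra cost can be much larger with a mild strain than with a harsh one. For those adults, you would supply water on a separate feeder and keep some cages without it to see the difference.

Her animals are living in fresh water, in every beaker. There is no drinking restriction to relieve, and an extra water treatment would answer nothing.

So yes, approve it. She should plot Kaplan-Meier curves, handle pupation by one rule chosen beforehand, and compare the isolates in a survival model that allows for beaker and hatch. The untreated beakers give her the background mortality. If larvae die sooner with one isolate, she can report that it is more harmful to them at that density under her rearing conditions.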